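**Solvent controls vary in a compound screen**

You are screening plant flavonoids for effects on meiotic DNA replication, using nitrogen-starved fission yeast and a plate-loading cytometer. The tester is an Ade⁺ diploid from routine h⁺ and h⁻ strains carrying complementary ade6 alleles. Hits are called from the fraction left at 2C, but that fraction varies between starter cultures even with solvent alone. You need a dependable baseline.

Normalizing to solvent wells is the customary fix, but it leaves a mixed population. Some of these diploids express one mating type and resemble inhibited cells, while others mate and inflate higher peaks, probably because mat1 keeps switching.

Replace the tester. Cross mat1-P H1Δ17 and mat1-M H1Δ17 prototrophs, which cannot switch, with natMX linked to one allele and hphMX to the other. Select on both antibiotics and start from fresh colonies. Before screening again, confirm that starved cells coexpress map3 and mam1 reporters and sporulate within a day without mating.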